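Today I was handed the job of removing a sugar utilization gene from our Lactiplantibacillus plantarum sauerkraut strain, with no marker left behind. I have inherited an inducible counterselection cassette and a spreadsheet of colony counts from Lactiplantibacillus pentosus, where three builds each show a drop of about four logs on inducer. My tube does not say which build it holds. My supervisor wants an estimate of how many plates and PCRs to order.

My first thought is to knock a log off the spreadsheet figure and order accordingly. But those counts describe another host, and a tie there cannot rank the builds here. In oral streptococci, one repressor residue can separate thousandfold selection from practically none. I don't know whether lactobacilli behave that way, so I must measure it and allow for total failure.

I'll obtain all three builds and sequence the repressor, promoter, ribosome binding site and toxin gene, including my unlabeled copy. I'll also search our genome and plasmids for a matching antitoxin.

Then I'll put each build into the sugar gene and plate dilutions of several clones with and without inducer. R is uninduced CFU/mL over induced CFU/mL. I want at least 1,000, with normal growth uninduced. If R is near one, I'll drop that build and use a second site to see whether the locus is responsible.

The PCR order waits for R. With replacement frequency f, the correct fraction is p = f/(f + 1/R), and 95% confidence takes ln(0.05)/ln(1 − p) colonies. At f = 0.001, that means five with R = 1,000, but thousands without selection.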